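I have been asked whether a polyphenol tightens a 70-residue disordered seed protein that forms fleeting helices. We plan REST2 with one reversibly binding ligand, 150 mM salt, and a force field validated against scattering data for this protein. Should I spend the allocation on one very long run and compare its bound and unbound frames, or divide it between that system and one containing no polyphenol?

Most people would first fear a force field that overcollapses disordered chains, but the scattering validation answers that.

What bothers me is how the first design gets its reference group. Membership depends on escaping the treatment, and escape may depend on the very property being measured. With finite sampling, such a group can differ from one that was never exposed. If the polyphenol holds on to tight conformations, my reference would be rich in open ones, and I would credit it with a contraction it hadn't caused. A long enough run in a large box should remove the discrepancy, but I couldn't tell from that run alone whether it had.

In a somewhat shorter disordered protein, unbound frames can exceed the ligand-free radius of gyration (Rg) by about 1 Å, probably through this sorting. That can be the entire apparent effect, and it survives convergence checks. For the seed protein it is only a suspicion, of unknown size and sign.

So I will divide the allocation, giving both systems the same force field, box, temperature ladder and length. The ligand's effect will be bound Rg minus ligand-free Rg, with blocking errors combined in quadrature. Comparing unbound frames with the ligand-free run will test my suspicion. Finally, I will compare joint maps of Rg and helicity, because an unchanged average can conceal a growing compact helical population.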